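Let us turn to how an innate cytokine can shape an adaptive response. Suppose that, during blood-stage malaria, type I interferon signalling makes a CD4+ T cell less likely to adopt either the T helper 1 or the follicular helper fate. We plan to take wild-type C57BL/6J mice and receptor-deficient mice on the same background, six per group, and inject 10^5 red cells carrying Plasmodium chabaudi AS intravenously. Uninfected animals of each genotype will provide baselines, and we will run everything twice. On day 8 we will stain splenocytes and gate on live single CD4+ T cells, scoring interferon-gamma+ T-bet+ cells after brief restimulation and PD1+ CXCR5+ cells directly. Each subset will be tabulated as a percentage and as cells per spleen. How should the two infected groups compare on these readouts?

All type I interferons act through one receptor, so deleting it removes the proposed brake. Our stains then report the two fates, with interferon-gamma and T-bet marking T helper 1 cells, and PD1 and CXCR5 marking follicular helpers. Percentages tell us how the CD4+ pool is divided, while counts per spleen tell us whether more such cells are actually present.

We might wonder whether mice that have always lacked the receptor start with a different T cell pool. To mislead us, that difference would need to be substantial beside the large expansion that infection drives. These mice develop broadly normal T cell compartments, however, and our uninfected animals provide a baseline for each genotype.

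We therefore expect both subsets to rise above baseline in both infected groups, and to rise further in the receptor-deficient mice. On day 8, those mice should have higher percentages of T helper 1 and follicular helper cells and, with comparable or larger CD4+ pools, more of each per spleen. The two can increase together because fewer cells remain uncommitted.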